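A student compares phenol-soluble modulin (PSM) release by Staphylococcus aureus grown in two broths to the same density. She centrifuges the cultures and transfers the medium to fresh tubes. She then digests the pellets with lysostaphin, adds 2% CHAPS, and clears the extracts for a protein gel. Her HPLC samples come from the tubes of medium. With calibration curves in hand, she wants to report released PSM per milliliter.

Question 1. How do her peaks arise?

Growing bacteria release PSMs into the broth, and those peptides remain in the liquid when the cells are spun down. The column separates them, and their absorbance at 215 nm gives peak areas that reflect the amounts injected.

Question 2. When can lysostaphin treatment lower a PSM result, and can it do so here?

The concern arises when PSM is measured in a cleared CHAPS extract of digested cells. Such extracts yield less than washes of intact cells, perhaps because cellular proteins or lipids adsorb peptide. Her medium was already in separate tubes when the enzyme was added, so the digestion cannot have affected her HPLC samples.

Question 3. How should she finish the analysis?

She should proceed with ordinary calibration. She converts each area to mass using the matching N-formylated standard, then divides by the volume of original medium represented in the injection. She can compare the broths directly and report released PSM per milliliter, with no new extraction or correction for lysis.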